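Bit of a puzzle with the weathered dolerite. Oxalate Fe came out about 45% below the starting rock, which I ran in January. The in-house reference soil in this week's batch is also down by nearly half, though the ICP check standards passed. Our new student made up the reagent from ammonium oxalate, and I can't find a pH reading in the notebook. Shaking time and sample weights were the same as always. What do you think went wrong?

Most likely the reagent was never acidified. Ammonium oxalate alone sits near pH 6.5, and it needs to be at pH 3 to dissolve poorly crystalline iron oxides properly. The reference soil falling by the same proportion points to the extraction, and the ICP checks only vouch for the measurement.

Measure the pH of the leftover reagent and ask the student what went into it. If it is well above 3, make a fresh litre with 16.2 g ammonium oxalate monohydrate and 10.8 g oxalic acid dihydrate, check that it reads 3.0, and adjust if needed. Stick to January's recipe if that differs.

If the pH is right, check the weighings for a half-strength solution, then look for a missed twofold dilution. Rerunning a retained extract at a fresh, known dilution will settle the latter. Also check whether the extracts sat in the light, which can precipitate ferrous oxalate.

Try the new reagent on the reference soil first. Once that is back in range, extract fresh portions of weathered dolerite and starting rock together, in the dark, with a blank. Don't rescale this week's numbers, because rock and soil won't respond to pH identically. If a drop survives, it could be real without ruling out new iron oxides, since oxalate also attacks magnetite, olivine and probably freshly crushed surfaces, and that background can shrink with weathering. Have the student write the measured pH on each bottle from now on.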